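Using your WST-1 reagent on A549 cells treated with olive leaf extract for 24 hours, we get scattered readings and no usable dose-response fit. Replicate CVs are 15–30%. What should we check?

My best bet is interference from the extract. Olive leaf polyphenols can reduce WST-1 directly, and the extract's colour adds absorbance near 440 nm, which can mask toxicity and ruin the fit. CVs that high also suggest uneven seeding, evaporation or bubbles.

To separate these, run one plate with untreated cells across several columns, your usual treatments, and the full dilution series in medium without cells. Read it before and after adding WST-1. Absorbance beforehand indicates colour or precipitate, while a dose-dependent increase afterwards without cells indicates direct reduction. If untreated wells scatter too, handling is contributing.

For interference, remove the treatment medium, wash gently once with warm PBS, and add 110 µL of a premix containing one part WST-1 to ten parts fresh medium. Treat blanks and controls identically. Washing is more reliable than subtracting a large background.

For handling, seed about 5,000 to 8,000 cells per well, remixing the suspension frequently, and rest the plate for 20 minutes at room temperature before incubating overnight. Fill the outer wells with PBS and check that controls are still subconfluent at the end. Develop for 30 minutes to 2 hours, aiming for a control absorbance near 1. Shake for a minute, pop any bubbles, and read at 440 to 450 nm with a reference above 600 nm. Untreated CVs should fall below about 10%.

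If scatter is confined to high doses, look for precipitate under the microscope. Make fresh dilutions, stay within the soluble range, and keep solvent constant, with DMSO at 0.5% or less. Eight twofold dilutions from 1,000 µg/mL are a reasonable start, with vehicle and killed-cell controls. If the cells look healthy throughout, there may simply be no curve to fit in that range.

Should interference persist after washing, switch to sulforhodamine B or an ATP assay. MTT and resazurin are vulnerable to the same chemical reduction.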